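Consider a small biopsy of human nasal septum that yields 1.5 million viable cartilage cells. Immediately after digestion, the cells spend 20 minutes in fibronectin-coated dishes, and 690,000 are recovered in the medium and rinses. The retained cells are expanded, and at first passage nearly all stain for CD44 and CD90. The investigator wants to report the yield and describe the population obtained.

These readings arise from two separate processes. Fibronectin retains septal cells whether or not they are progenitors, and culture then raises CD44 and CD90 whether or not the cells were selected. Neither reading demonstrates enrichment.

Calculate yield as (input − recovered cells) ÷ input, here 54%, and confirm it microscopically because handling losses exaggerate it. Roughly half is ordinary for this tissue, although articular figures would predict a tenth. Describe the population simply as fibronectin-adherent cells.

Any stronger claim requires attached, unattached and unsorted cultures at the same passage. Stain them before and after expansion, induce bone, fat and cartilage, and measure three-dimensional matrix together with type I and II collagen. Expect similar marker positivity and growth, and do not expect attached cells to make more matrix than unsorted cells. Collagen expression and the multipotency of unattached cells remain unresolved.

Because the evidence is sparse and laboratories disagree, verify this pattern in several of your own donors. Meanwhile, unsorted cells remain a sensible choice for making cartilage.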